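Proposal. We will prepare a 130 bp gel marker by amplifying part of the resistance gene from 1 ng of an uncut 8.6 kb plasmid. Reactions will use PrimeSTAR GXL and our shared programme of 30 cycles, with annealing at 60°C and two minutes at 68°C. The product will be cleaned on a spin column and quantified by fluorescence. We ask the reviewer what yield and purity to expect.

Review. The primers face each other on a closed template, and the enzyme can copy many kilobases. On any closed template, a growing strand can run past the opposite primer site, travel all the way round and reach that site again. A second, much longer product is therefore possible. Most of us would expect the small one to crowd it out, but that expectation depends on how the particular reaction behaves.

Here the second product would be about 8.7 kb. A spin column would keep much of it, and fluorescence would count it, so you would overestimate the 130 bp fragment and put an unwanted band in your marker.

You should in fact expect both bands. With GXL, facing primers this far apart on an 8-11 kb circle give the whole circle plus the 130 bp overlap, only slightly less efficiently than outward-facing primers would. Nobody has established why, and I cannot predict the mass ratio. Run the reaction on a 0.7% gel, excise the small band, and quantify it only afterwards. Keep the upper band if you would like to verify the plasmid, since it contains every position, including an internal copy of each primer site.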